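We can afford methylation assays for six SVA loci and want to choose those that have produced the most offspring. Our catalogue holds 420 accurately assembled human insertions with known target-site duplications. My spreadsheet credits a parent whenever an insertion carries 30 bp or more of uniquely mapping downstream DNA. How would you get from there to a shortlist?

Ranking that spreadsheet could omit your busiest parents. Their offspring may carry only about 9 bp, often the parent's target-site duplication, or map repeatedly because siblings sit in the reference.

Recount first, keeping extra sequence of any length except poly(A). Align insertions with short extras to candidate parents and their flanks. Require a match immediately after the parent's tail, starting with its duplication, and use unrelated flanks to check for chance matches. For multiple hits, find the origin by excluding those followed by poly(A) or sharing a duplication pair with an SVA. Then rank with and without short calls.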